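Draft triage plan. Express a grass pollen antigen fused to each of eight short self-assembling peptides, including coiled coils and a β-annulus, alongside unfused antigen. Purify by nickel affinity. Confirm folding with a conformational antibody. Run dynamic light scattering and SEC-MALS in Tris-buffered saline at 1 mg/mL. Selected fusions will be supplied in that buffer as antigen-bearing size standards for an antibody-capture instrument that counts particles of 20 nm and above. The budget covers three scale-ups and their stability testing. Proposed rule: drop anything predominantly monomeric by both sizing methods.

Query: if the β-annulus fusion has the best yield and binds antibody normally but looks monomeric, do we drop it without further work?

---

Good yield and antibody binding tell you that the antigen expresses and folds, but neither shows assembly. So I would ask whether a monomeric reading could conceal a usable particle.

Assembly of β-annulus peptides depends on concentration, and 1 mg/mL of a typical pollen antigen fusion is only tens of micromolar. It might assemble if concentrated further, but a particle that has already fallen apart at 1 mg/mL would make a poor standard, especially during dilution or washing. The SEC column could itself dissociate particles by dilution or retain them. Batch light scattering involves no column, though, and strongly favors large species, so a substantial population above 20 nm is unlikely to escape both methods. Ordinary 0.2 µm filtration should also pass particles of a few tens of nanometers.

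The purification could have effects of its own. A histidine tag might obstruct assembly, but fixing that means developing a different product. Leached nickel can bridge tags, which would tend to create apparent assemblies. Tris or salt might disfavor assembly compared with water, yet this is the buffer you will supply, so failure in it counts.

Finally, a sensitive counter might detect rare particles in a mostly monomeric sample, or its antibodies might cluster the fusion. Neither would give you an independently sized standard, and excess free antigen would compete for capture sites.

Yes, I would drop it without further work if both methods show predominantly monomer. It may be able to assemble under other conditions, but I am fairly sure it is a poor candidate for this product. Spend the scale-ups on fusions that already form particles of at least 20 nm in your buffer.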